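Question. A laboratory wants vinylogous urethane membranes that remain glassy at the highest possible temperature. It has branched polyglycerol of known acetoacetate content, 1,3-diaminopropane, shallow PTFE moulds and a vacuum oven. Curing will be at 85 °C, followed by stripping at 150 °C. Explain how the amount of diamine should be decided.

Model answer. With a removable reactant, it is tempting to add plenty and clean up afterwards. Yet forcing a step past its optimum can create by-products that cost more than the forcing gains. Bacterial extracts for protein synthesis lose activity after excessive sonication, possibly because it releases interfering material.

Here the force is the diamine feed. An excess produces many singly attached molecules, and counting on the oven to convert them into bridges would overestimate Tg.

The three-carbon spacer lets such a molecule close a six-membered aminal on its own enamine. This probably explains why Tg peaks and then drops despite stripping, whereas longer diamines give a plateau. Start with 0.5–0.6 mol of diamine per mole of acetoacetate, which is 1.0–1.2 amine groups. Map Tg closely up to 2.5 amine groups, and verify the best membrane by swelling, since nitrogen analysis cannot distinguish rings from bridges.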